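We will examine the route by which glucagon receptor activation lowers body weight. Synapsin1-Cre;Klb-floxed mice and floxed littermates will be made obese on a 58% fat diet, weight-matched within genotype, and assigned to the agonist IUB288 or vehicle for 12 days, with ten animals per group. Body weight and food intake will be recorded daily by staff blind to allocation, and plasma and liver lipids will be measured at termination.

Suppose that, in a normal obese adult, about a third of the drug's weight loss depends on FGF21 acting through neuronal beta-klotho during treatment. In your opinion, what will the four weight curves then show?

My first question is what separates these genotypes besides neuronal beta-klotho during dosing. The knockouts have lacked it since development, so other pathways could have compensated. To erase the difference, though, those pathways would have to replace nearly the whole FGF21 contribution to a strong drug response. FGF21 needs beta-klotho to signal, and I see no particular reason to expect a substitute that effective. Incomplete deletion could also narrow the gap, but Synapsin1-Cre acts broadly in neurons, so I would expect some dilution at most.

I also notice that weights are matched within genotype, so the knockouts could start at a different weight or fat mass. Comparing each drug group with its own vehicle cancels handling effects and background drift, but it does not cancel a difference in how much fat is available to lose. To mimic or hide a one-third effect, that difference would probably have to be substantial and apparent at baseline. Both genotypes should become obese on this diet, so I would check starting weights and express change as a percentage, without expecting the conclusion to turn on it.

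I therefore expect partial blunting. The two vehicle curves should stay roughly flat and close together when expressed relative to starting weight. The floxed mice on IUB288 should fall furthest, while the treated knockouts should also lose weight clearly, reaching about two thirds of the control loss after vehicle correction. As a rough illustration, an 18% loss in controls at day 12 would correspond to about 12% in knockouts, with the gap widening over treatment. The remaining loss reflects glucagon receptor actions that do not need neuronal beta-klotho, and the genotype by treatment interaction over time is the comparison that captures the missing third.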